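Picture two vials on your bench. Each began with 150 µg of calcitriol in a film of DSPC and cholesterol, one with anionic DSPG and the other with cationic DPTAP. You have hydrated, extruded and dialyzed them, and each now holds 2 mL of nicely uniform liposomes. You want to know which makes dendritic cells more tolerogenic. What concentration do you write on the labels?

If you said 180 µM, you assumed that everything stayed in. Expect nearer 4 µM in both vials, because these DSPC membranes keep around 2% of the drug with either charge. Make them again with unsaturated DOPC in place of DSPC, and you should keep around 60%, giving roughly 110 µM. Would size or zeta potential reveal that difference? No, they hardly move. Those percentages haven't been widely confirmed, so run each dialyzed batch against calcitriol standards on a reversed-phase column, and put that answer on the label.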